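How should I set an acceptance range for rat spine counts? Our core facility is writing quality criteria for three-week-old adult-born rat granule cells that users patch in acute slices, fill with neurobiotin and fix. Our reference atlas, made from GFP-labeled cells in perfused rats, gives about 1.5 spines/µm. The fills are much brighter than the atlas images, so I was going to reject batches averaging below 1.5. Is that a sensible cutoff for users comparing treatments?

Your users' counts come from cells that were sliced, incubated and patched while alive, whereas the atlas cells were fixed in place. In young mouse granule cells, that handling can lower density by nearly half despite excellent labeling. Retraction of new spines is a possible but unproven explanation. The spine gains known from sliced CA1 involve unpatched cells of another type. Your cutoff could therefore reject nearly every good batch.

I would build the criteria this way.

1. Select atlas values from the same cell age and dendritic layer as the fills.

2. Make a provisional prediction of baseline × 0.56, which is about 0.84 spines/µm here. Factors from 0.4 to 0.75 give roughly 0.6 to 1.1. Support is thin even in mice, and rats or other protocols may fall outside that span, so reject nothing on this basis yet.

3. Measure the rat factor, which is the most important step. Run both preparations, holding time since slicing, filling duration and fixation constant among the slices. Divide mean filled density by mean perfused density, and set your limits from the spread of the filled batches.

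4. Image unpatched GFP-labeled neighbors in those slices. If they fall below perfused cells, suspect slice preparation or fixation. If filled cells fall lower still, suspect patching or filling.

5. Have users compare treatments within one preparation and never pool the two. A proportional drop preserves treated-to-control ratios, which they should verify where both preparations exist. It also shrinks absolute differences, so they should power experiments for the smaller gap.

6. Assess visibility separately, requiring the same marker at comparable brightness across groups. Weak labels also lower counts, but sparse spines on a bright dendrite point toward the preparation.

Do not extend the factor to mature neurons, other cell types, unpatched cells or dye injection into fixed tissue.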